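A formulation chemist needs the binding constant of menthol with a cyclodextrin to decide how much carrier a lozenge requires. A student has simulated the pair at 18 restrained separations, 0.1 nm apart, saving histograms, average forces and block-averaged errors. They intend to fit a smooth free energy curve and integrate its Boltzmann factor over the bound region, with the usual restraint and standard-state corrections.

**1. If they learn a Gaussian process kernel for this curve, why shouldn't the block errors set its noise?**

Those errors measure sampling alone, whereas residuals also include kernel mismatch and numerical error. With too little noise, the length scale can collapse as the curve chases residuals. The binding constant depends exponentially on well depth, so a distortion of about 6 kJ/mol changes it tenfold at room temperature.

**2. What should they fit instead?**

They should use C = K + blockdiag(σf²I, σd²I), where K is the joint value and derivative covariance. All histogram free energies share one unknown σf, and all forces share one unknown σd. After marginalizing window offsets, they sample both noises with the kernel's length scale and amplitude, using the leave-one-out score plus broad priors on the logarithms. Each sampled profile then gives one binding constant.

**3. Is inferred noise above the block errors a warning?**

No, that is expected. The real warnings are multiple modes, a length scale far below 0.1 nm, or disagreement with weighted histogram analysis in well-sampled regions.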